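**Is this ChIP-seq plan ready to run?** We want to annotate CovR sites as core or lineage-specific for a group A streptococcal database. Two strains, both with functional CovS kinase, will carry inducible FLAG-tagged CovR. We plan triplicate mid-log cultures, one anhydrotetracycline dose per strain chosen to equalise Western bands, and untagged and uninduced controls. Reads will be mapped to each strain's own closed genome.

**Best answer:** Reference bias is the usual objection, but mapping to separate closed genomes takes care of that.

I would look harder at the matching. You are equalising the amount of a protein that has two states, and a total says nothing about how the molecules are divided between them. Samples that look matched can therefore behave quite differently.

For CovR, the phosphorylated fraction can differ about fivefold between identically grown strains with working kinases. The less phosphorylated strain can lose promoter peaks while gaining others, many outside promoters. Your database could then label shared sites as lineage-specific in either direction. Results from other labs are mixed, so check whether your pair is affected.

Equal bands don't make the lists comparable, so expand the plan. Run both strains in parallel at a low and a fourfold higher dose, such as 50 and 200 ng/ml, confirming that protein rises. Measure phosphorylation in all four conditions on Phos-tag gels, using cold, unboiled extracts and a heated control. With identical thresholds, call a site core if it passes in each strain at either dose, and report the doses separately too. Peak counts won't tell you activity. Before annotating anything as lineage-specific, compare its enrichment across doses against measured phosphorylation, treating promoter and non-promoter peaks separately.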